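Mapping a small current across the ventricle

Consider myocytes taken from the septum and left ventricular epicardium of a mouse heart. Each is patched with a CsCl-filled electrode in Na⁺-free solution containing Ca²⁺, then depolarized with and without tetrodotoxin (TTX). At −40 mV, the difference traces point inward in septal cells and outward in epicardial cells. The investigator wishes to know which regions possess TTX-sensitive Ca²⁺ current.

Declaring the epicardium devoid of this current would mistake a net signal for Ca²⁺ flux. Internal Cs⁺ escapes through the same Na⁺ channels that admit Ca²⁺. Because TTX stops both movements, both remain in the difference trace, and the outward one can conceal the inward one entirely. Record both regions again with impermeant N-methyl-D-glucamine (NMDG⁺) replacing Cs⁺, using 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, adjusted to pH 7.3 with HCl. Potassium is no substitute, since it also permeates. Only then compare the TTX-subtracted current–voltage curves.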